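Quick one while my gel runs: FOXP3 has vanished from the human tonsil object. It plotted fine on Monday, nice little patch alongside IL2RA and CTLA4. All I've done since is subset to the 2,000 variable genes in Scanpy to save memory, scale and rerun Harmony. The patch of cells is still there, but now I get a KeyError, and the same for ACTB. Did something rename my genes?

Almost certainly nothing was renamed. FOXP3 and ACTB just didn't make the 2,000 variable genes, so subsetting removed them. The patch survives because the retained genes still distinguish those cells, and Harmony only adjusts the PCA coordinates.

1. Check whether adata.raw exists and has FOXP3 in its var_names. If so, plot with use_raw=True. Scanpy normally does that by default, so you probably need the next step.

2. Load Monday's object as full, normalising and log transforming it if it holds counts. Run `adata.raw = full[adata.obs_names].copy()` and FOXP3 will plot on your new embedding, with no need to repeat Harmony. If you have no saved object, use the original count matrix with matching cell names.

Next time, set `adata.raw = adata.copy()` after log transformation and before subsetting. It costs relatively little memory while sparse. A layer won't protect you, because layers get subset too.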